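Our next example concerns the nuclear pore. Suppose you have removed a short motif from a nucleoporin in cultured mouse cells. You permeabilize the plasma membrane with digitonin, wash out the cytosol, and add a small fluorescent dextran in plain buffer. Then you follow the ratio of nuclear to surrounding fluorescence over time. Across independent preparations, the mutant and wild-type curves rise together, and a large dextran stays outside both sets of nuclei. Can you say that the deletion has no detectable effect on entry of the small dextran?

Yes, you can. Think about when a normal-looking transport mutant deserves suspicion. It is when the cargo rides on a reusable carrier, as PTS2 proteins ride on Pex7. A cell may have so much carrier that delivery continues even though each molecule is being used badly. In that case you would lower the carrier and test again.

Now look at our cargo. A small dextran crosses the pore by diffusion. There is no carrier whose surplus could cover for a fault, and so there is nothing to deplete or to find trapped.

We therefore do the usual analysis. Subtract background, fit an entry rate to the rising curve for each nucleus, and average within each preparation. Compare the genotypes and give the difference with its confidence interval. Exclusion of the large dextran tells you that the envelopes were intact.

Then report that the deletion caused no detectable change in passive entry of this probe. Keep the claim to that, because you have not measured receptor-mediated transport.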